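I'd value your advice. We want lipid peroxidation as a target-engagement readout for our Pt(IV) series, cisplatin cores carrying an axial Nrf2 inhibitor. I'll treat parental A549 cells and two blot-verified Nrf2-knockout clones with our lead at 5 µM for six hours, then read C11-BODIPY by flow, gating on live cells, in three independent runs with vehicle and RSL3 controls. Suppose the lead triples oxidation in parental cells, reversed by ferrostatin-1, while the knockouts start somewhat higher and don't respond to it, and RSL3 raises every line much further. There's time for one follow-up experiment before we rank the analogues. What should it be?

A flat knockout response could simply mean that the probe has run out of range, but RSL3 drives those cells much higher, so there is room to respond. Ferrostatin reversal supports real lipid radical chemistry, and two clones make a clonal accident unlikely. Live gating could hide the most affected cells, although six hours is early for platinum killing and the gate evidently retains oxidised cells after RSL3.

What remains is that your compound must be reduced before it releases cisplatin and the inhibitor. A549 cells have defective KEAP1, and their high Nrf2 activity sustains glutathione and NADPH supply. Deleting Nrf2 may therefore remove both the target and some of the capacity to activate the prodrug, although published results on such a loss of activation are mixed. The knockouts could stay flat because little is released, even if the parental signal comes from platinum or an unrelated action of the ligand. RSL3 needs no such activation, so it cannot test this.

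The sizes of the effects add to that doubt. Six hours of inhibition triples oxidation, whereas complete loss of Nrf2 raises it only somewhat. The clones may have adapted, but if the explanation is that platinum supplies a stress which Nrf2 normally buffers, knockouts receiving active platinum should respond strongly. You risk ranking analogues by ease of reduction while calling it engagement.

I would spend the experiment on bypassing activation. In parental cells and both clones, compare the lead with free inhibitor, cisplatin and their combination, using the same flow assay. Use a short concentration series, since the separate components will enter cells differently from the conjugate. If free inhibitor reproduces the parental rise while the knockouts stay flat throughout, Nrf2 dependence is well supported and you can rank on cellular activity. If cisplatin alone reproduces it, or the components oxidise knockouts that ignored the lead, do not rank engagement this way. Unequal activation is only a possibility, but I am fairly sure it is the most consequential one left open.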